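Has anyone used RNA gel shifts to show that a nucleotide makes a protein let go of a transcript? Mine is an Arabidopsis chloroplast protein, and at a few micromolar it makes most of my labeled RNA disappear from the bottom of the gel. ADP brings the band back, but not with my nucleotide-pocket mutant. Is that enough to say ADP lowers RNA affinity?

Not yet. ADP could be stopping protein and RNA from precipitating together, which would also require an intact pocket.

Rescan with the wells included. Measure free RNA, discrete complex, wells, and smear relative to your RNA-only lane, counting any deficit as missing. If the returning RNA comes from wells or missing signal while complex persists, suspect solubilization.

Then spin your samples and measure Kd in solution, using less protein if much pellets. Compare no nucleotide, saturating ADP, and a nonbinding analogue. Your claim needs an increase clearly beyond both replicate scatter and the analogue's effect.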